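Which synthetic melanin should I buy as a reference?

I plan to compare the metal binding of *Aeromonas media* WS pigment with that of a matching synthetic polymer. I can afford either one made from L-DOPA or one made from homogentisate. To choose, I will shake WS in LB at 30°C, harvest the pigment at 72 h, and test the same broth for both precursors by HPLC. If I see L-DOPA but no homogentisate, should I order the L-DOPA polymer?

Best answer: No, that result would steer you to the wrong bottle. Under your conditions, WS homogentisate peaks at around one day and has disappeared by two, while pigment accumulates until three. L-DOPA can't decide the matter, as it also turns up in colourless *Aeromonas* cultures. WS makes pyomelanin, the homogentisate polymer: deleting *hppD*, the gene for the enzyme that produces homogentisate, abolishes both precursor and colour, and restoring it recovers both. Take your HPLC sample at 24 h, keep the 72 h harvest for pigment, and buy the homogentisate-derived reference.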